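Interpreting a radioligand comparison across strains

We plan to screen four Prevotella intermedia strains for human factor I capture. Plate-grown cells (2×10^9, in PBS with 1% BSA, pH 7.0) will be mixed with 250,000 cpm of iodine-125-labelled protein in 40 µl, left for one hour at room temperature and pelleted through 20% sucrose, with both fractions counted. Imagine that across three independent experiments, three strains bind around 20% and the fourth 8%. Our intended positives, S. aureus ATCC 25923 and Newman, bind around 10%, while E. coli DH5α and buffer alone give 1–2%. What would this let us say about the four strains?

Converted to counts, 20% is about 50,000 cpm, 8% is 20,000 cpm, and background is 2,500–5,000 cpm. Even the weakest strain is therefore four to eight times above the negatives.

Albumin could conceivably mask binding sites, particularly on the S. aureus controls. However, both bind at five to ten times background in its presence, so they have worked as positives. BSA is a standard blocker of nonspecific adsorption, and any suppression would understate binding without making a negative strain look positive. Nothing requires S. aureus to bind more than the test strains.

Fluid trapped in the pellets is also an unlikely explanation. The fourth strain would need to carry roughly 2.5 µl of extra incubation mixture through the sucrose, comparable to a rough estimate of the whole pellet volume, whereas E. coli carries almost none.

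All four strains can therefore be said to capture factor I under these conditions. Three bind about twice as much as the S. aureus controls, while the fourth is a weaker but clear binder, roughly comparable to those controls. The figures compare capture at equal cell numbers, without distinguishing affinity from site number or showing that the bound enzyme is active.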